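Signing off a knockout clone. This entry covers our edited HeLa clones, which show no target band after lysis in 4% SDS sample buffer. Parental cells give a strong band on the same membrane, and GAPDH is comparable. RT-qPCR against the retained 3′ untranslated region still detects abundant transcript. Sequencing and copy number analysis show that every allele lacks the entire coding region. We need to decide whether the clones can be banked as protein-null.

A western blot reports only the protein that lysis recovers, and SDS does not always recover it all. When cells with abundant coding mRNA give no band, it is therefore worth comparing sample buffer with and without 300 mM NaCl before studying synthesis or breakdown. These clones, however, have no coding region left. Their transcript cannot produce the protein, so there is nothing for salt to release. Follow the normal sign-off.

1. File the genotyping results with each clone's record, because loss of every coding copy is what establishes the knockout.
2. Note where the qPCR primers bind. An intact promoter can keep driving transcription through the remaining untranslated region, which explains the RNA signal.
3. Accept the blot made with standard buffer. The parental band shows that detection worked, and GAPDH shows comparable loading.
4. Record the clones as protein-null. Inhibitor treatments and chases are unnecessary because the deletion already accounts for the blank lanes.
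5. Freeze early-passage vials alongside parental cells, so later experiments have a matched control.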